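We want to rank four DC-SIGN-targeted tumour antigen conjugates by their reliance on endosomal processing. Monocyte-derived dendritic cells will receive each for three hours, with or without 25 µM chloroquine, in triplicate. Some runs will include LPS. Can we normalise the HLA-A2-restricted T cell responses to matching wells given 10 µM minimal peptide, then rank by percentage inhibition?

Your denominator comes from a very strong stimulus, and a response with room to spare cannot register moderate damage. Mice can perform normally with a receptor missing from many neurons in a relevant brain region, possibly because the rest suffice.

Here, the remaining HLA-A2 probably suffices when peptide is plentiful. Normalising would then leave HLA-A2 loss uncorrected and inflate apparent endosomal dependence, perhaps unequally among conjugates.

Your chloroquine exposure can lower surface HLA-A2 despite normal peptide responses, though evidence is limited and the bias unquantified. Stain matched wells for each donor, and if HLA-A2 falls, label the ranking as drug sensitivity only. Compare routes using epoxomicin, MG132 and a cathepsin S inhibitor, confirming preserved HLA-A2 and viability. Analyse each conjugate separately with and without simultaneous LPS, which can introduce proteasome dependence.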